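A well seeded with one mammary cell can look empty after a week, yet yield colonies when replated. Counting only visible organoids misses progenitors that make small clones, so differences in size masquerade as differences in frequency.

In malaria research, the protein that sticks infected red cells to uninfected ones is sought among variants exclusive to sticky parasites. That can exclude the true adhesin, which other parasites also transcribe weakly. Both criteria describe only the conspicuous positives.

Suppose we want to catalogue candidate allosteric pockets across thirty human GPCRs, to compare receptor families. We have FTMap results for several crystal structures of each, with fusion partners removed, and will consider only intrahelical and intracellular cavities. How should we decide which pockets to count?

Any census needs a definition of a positive, and one based on strong examples undercounts the faint ones. FTMap's customary 16 probe clusters would act like visibility or exclusivity, making families with low-scoring pockets seem short of sites.

That threshold belongs to soluble proteins. Applied to interior GPCR allosteric sites, it loses about two in five, and potent ligands bind at hot spots of just 7 to 13 clusters.

Count a pocket if FTMap or FTSite ranks it in the top three in any structure. Sum neighbouring hot spots within one cavity and rerank before rejecting it. Flag orthosteric and lipid sites, and report the remainder as candidates, checking recovery of known sites family by family.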